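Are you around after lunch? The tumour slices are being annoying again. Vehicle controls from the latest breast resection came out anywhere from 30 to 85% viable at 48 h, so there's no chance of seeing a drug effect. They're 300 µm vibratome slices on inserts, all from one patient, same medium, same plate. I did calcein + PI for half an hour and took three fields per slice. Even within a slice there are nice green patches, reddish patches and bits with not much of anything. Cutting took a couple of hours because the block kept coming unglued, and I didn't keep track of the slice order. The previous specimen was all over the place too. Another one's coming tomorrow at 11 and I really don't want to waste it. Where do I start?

Start with tomorrow's cutting, since two hours on a loose block could explain much of that spread. Tissue heterogeneity comes next: the empty patches are probably fat or collagen, and three fields can't average that out. H&E on the current slices will show whether they are, and Hoechst gives a quick look today.

Ask pathology for firm, non-necrotic tumour. Trim off the fat, blot dry, embed in 4% low-melting agarose and glue a squat block to a dry chuck. Prepare a spare block, use a fresh blade and ice-cold buffer, and aim to finish within 45 minutes. If it won't cut, switch to hand-cut 1 mm pieces with extra replicates.

Number the slices in order and pair each treated slice with an adjacent vehicle control. Stain two or three straight away. Patchy death at that point means cutting damage or existing necrosis, whereas death appearing only at 48 h points to culture, so check for drying or submerged slices.

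After overnight recovery, run resazurin on every slice, drop poor ones by a preset cutoff, and use each slice as its own baseline. At the endpoint, add Hoechst, tile the whole slice below the damaged surface and count PI-positive over total nuclei. If tissue is short, test one dose with plenty of pairs.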